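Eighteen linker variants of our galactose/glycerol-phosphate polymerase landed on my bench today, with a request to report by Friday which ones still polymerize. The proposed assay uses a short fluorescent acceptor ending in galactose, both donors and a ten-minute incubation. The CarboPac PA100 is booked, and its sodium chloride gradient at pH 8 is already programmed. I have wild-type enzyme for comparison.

A quick tally of later peaks could label my slow variants dead. Glycerol-phosphate delays elution, but galactose advances it, so a chain five or more repeats longer may sit almost on top of the acceptor. My calls need to come from a gel.

I will start with 25 nM enzyme, 100 µM acceptor and 5 mM of each donor, adjusting the incubation from a wild-type time course. Low enzyme limits chains that start without acceptor. I also need no-enzyme, no-acceptor and single-donor tubes.

Once I have confirmed that short standards separate from acceptor on 25% polyacrylamide, I will load quenched reactions mixed 1:1 with 2 M sucrose, keeping an acceptor lane on every gel. I will photograph the fluorescence and then stain with Alcian blue and silver. A variant passes if its ladder or smear depends on acceptor and differs from the acceptor and single-transfer lanes.

The HPLC booking can go to doubtful cases. With only the glycerol-phosphate donor, my acceptor should shift later, although that proves just one transfer. Overnight reactions with a hundredfold excess of both donors can reveal long polymer.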